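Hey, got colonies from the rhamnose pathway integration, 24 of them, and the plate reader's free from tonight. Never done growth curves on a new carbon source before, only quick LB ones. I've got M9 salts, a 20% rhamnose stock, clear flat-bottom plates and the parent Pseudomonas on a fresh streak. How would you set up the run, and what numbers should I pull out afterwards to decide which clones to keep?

I'd screen all 24 in M9 with 0.4% rhamnose (your stock diluted 1:50) at 30 °C for 48 to 72 hours. Complete the 1x salts with 2 mM magnesium sulfate, 0.1 mM calcium chloride and trace elements, or at least 10 to 20 µM fresh iron sulfate. Leave out antibiotics so the parent is comparable.

Pick the clones and parent into LB now and give them six hours or so. If it's too late, grow them overnight and start tomorrow. Wash twice in M9 salts, inoculate 150 µL per well at an OD600 of about 0.05, and freeze the leftover precultures in 20% glycerol.

Give each strain, including the parent, two rhamnose wells in different parts of the plate and one well without carbon. That uses 75 wells. Add three of the parent on 0.4% glucose, if you have some, to prove the medium works, and put blanks in the remaining 18, on the corners and edges. Read every 15 minutes with continuous shaking. Use a breathable, optically clear seal or a lid, heated a degree or two above the plate if possible, since condensation can look like growth.

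Subtract the blanks and extract maximum growth rate, lag and maximum OD. The rate is the slope of ln(OD) against time over the straight stretch, ideally spanning two doublings and excluding noisy readings below about 0.02. Doubling time is 0.693 divided by that slope, and time to OD 0.2 is a handy stand-in for lag when rates are similar.

Keep three or four clones that clearly beat both the parent and their own no-carbon wells, ranking by rate, then lag and yield. Confirm both integration junctions by PCR and retest in flasks. Most should look alike, so sequence any standout. If only the glucose wells grow, leave a few verified clones shaking in rhamnose medium for a week or two, as new pathways often need adaptation. Late, uneven takeoff suggests mutants, sometimes ones that have disabled a harmful part of the cassette, such as a transporter. That varies with host and pathway, so check by sequencing the cassette in isolates from those cultures before adding transport or raising expression.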